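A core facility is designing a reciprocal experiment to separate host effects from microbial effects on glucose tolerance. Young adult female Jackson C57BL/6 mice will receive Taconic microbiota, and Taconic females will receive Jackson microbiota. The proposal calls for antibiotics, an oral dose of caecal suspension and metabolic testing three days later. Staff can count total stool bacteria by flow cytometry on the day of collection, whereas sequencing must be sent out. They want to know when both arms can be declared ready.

Co-house each Jackson recipient with a Taconic donor, pilot the opposite direction separately, and judge both arms by community composition.

**1. Why should the two arms be validated separately?**

Gavage can establish one colony's bacteria in another yet fail in reverse, with native organisms returning despite antibiotics. A failed arm could then be mistaken for a host effect. Whether co-housing prevents this is unknown. Track donor and native markers for four weeks in each direction before committing to the full design.

**2. How should the transfer be done to meet the deadline?**

Save baseline stool from both colonies. Supply recipients with water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days, followed by plain water for one. House each continuously with an untreated, age-matched female donor in a clean cage with autoclaved supplies. Sample after one day, after three days and weekly thereafter.

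Expect Jackson recipients to look Taconic-like in around a day, which makes day-three testing reasonable for that arm. Caecal or faecal gavage needs around a week, so if pairing is impossible, dose on two successive days and postpone testing at least that long. Treat donor removal identically across groups. Remaining donors share any diet, and persistence after less than two weeks together is uncertain.

**3. Can the cytometer certify readiness?**

It cannot, because regrowing native cells restore the count even when nothing is transferred. Send samples for 16S sequencing. For each variant in untreated mice, add the log2 donor-to-recipient abundance ratio to the log2 prevalence ratio. Require an adjusted abundance P below 0.05, and call scores above 4 donor markers and those below −4 native markers. Look for nearly the donors' number of donor markers and few native ones. Include antibiotics-only animals, and follow unweighted UniFrac distances to concurrent untreated controls from both colonies. Keep checking for drift, and never read nonsignificance as equivalence.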